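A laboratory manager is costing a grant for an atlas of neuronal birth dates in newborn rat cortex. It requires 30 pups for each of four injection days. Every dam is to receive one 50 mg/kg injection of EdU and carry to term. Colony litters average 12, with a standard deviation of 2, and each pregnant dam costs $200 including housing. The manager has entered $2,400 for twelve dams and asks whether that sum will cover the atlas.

Question 1. Which assumption puts the budget at risk?

It assumes that injected dams deliver as many pups as untreated ones. EdU can damage cells across successive divisions, and a single dose beyond about 25 mg/kg can shrink rat litters. As illustrations, losing a quarter of the pups would raise the cost to about $3,200, and losing half would raise it to about $4,800.

Question 2. Should the manager simply request more money?

No. The laboratory should first cut the dose to 25 mg/kg. At 10 to 25 mg/kg, neurons are readily detected and litters are little affected. Weak staining calls for improved detection first.

Question 3. What sum is then justified?

For roughly 95% assurance per injection day, n dams must satisfy 12 × n − 1.645 × 2 × √n ≥ 30. Three just suffice, so $2,400 is defensible at the lower dose. Because the threshold is uncertain, buy in stages and compare early births with colony records. Move toward 10 mg/kg if litters are small and labeling is bright.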